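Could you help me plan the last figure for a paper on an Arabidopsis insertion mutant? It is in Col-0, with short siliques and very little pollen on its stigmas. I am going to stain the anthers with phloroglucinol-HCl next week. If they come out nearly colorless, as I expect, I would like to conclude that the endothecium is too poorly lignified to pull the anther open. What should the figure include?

Build the figure around whether the anthers open and what is inside them. Color cannot carry your conclusion, because cand1-3 anthers are also nearly unstained, yet they have roughly normal lignin autofluorescence and open normally. Their poor shedding comes from pollen abortion.

1. Sample at least three plants each of mutant and Col-0 for both checks below.
2. Section anthers at stages 11 to 13 and stain with toluidine blue. Expect the wild-type septum to be open at 12 and the stomium at 13. Judge dehiscence at 13, remembering that fresh flowers may still hold stage 12 anthers. Follow pollen numbers throughout, as losses can appear after 11.
3. Put intact anthers in Alexander stain and compare full, purple grains with green, collapsed ones.

Closed anthers full of purple grains would support your diagnosis of failed dehiscence. Collapsed grains point to abortion if the anthers open, and to both defects if they stay shut.

Caption the phloroglucinol panel as showing altered lignin content or composition, and take the figure's headline from steps 2 and 3.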